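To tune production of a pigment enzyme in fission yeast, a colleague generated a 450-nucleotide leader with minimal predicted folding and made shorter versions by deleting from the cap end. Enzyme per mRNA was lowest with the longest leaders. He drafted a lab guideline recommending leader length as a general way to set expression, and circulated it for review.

Sequences optimized against pairing can become rich in cytosine, and longer pieces then carry more cytosine-rich motifs. Some of these repress initiation in budding yeast, so this guideline may reflect motif dosage. The deletions also change where ribosomes load. Rebuild the series without those motifs or upstream start codons, adding length between a constant first 45 nucleotides and a constant start codon context. Neither the repression nor the modest length cost in budding yeast is assured in fission yeast, so compare old and new leaders at equal lengths before adopting the guideline.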